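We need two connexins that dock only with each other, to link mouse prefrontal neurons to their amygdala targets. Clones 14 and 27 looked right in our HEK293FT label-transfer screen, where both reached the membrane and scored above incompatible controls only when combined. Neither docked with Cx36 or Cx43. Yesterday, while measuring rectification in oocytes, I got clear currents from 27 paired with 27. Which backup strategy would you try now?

Keep clone 27 for now. Oocytes can show self-coupling that is undetectable in mammalian cells and animals, and your screen fits that possibility. There is little precedent, however, so let a mammalian current measurement settle it.

Use cells lacking both Cx43 and Cx45, since native HEK junctions could hide a leak. Dual patch about ten pairs each of 14/14, 27/27, 14/27 and untransfected cells. From −45 mV, step one cell across −160 to +70 mV. Compare junctional currents at the greatest voltage difference with the untransfected group, using rank-sum tests corrected for multiplicity.

If only 14/27 conducts, and the confidence limits exclude self-coupling that would disturb your circuit, advance it regardless of yesterday's traces. If either clone self-couples here, redesign it.

Then compare physiology and behaviour in untreated mice and mice given 14/27, 14/14 or 27/27 across the projection. Only 14/27 should differ from untreated animals. Should faint coupling matter, patch neighbouring neurons expressing 27. Remember that your negative Cx36 docking result does not exclude coassembly with it.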